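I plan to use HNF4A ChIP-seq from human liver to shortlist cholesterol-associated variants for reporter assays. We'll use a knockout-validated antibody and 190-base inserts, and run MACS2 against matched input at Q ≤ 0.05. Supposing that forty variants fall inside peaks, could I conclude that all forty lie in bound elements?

Antibody specificity is the usual concern, but your knockout validation covers that. I'd look at the reference that defines your background, since every call counts equally in your shortlist. Wherever a reference reads lower than the sample's true background, ordinary noise can pass as signal.

Given an input, MACS2 takes local background from it instead of from the ChIP's surrounding 10 kb. This is probably why an input can multiply liver peak counts severalfold, though the evidence is thin. Your forty could be an overcount, sending you after variants in unbound DNA.

A matched input isn't automatically a safeguard, so call peaks with and without `-c`, using `--nomodel --extsize 190 -q 0.05` both times, and remove blacklisted regions. Examine the input-only peaks separately, comparing their summits with flanking ChIP coverage and their motif frequency with matched random regions. Keep the input if they are convincing. If they are flat and motif-poor, draw your variants from the no-control list, discarding sites with an obvious matching pileup in the input.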